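A neuroscientist would naturally assume that the calcium signal lost on blocking one kind of channel is that channel's share. But some blockers also shrink the voltage spike that opens other channels, probably exaggerating the share. Recording the spike under each drug exposes the problem. Subtraction isolates one contribution only while the others hold still.

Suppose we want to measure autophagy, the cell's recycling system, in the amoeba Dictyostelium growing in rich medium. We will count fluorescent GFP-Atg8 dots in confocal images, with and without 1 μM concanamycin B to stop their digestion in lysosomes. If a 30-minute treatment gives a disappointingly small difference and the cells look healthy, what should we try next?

Waiting several hours is tempting, but this too is a subtraction, and it assumes that other sources of dots stay constant. The marker can also label protein clumps and unrelated membranes. By two hours, the drug can mildly alter counts in amoebae that lack autophagy, probably by disturbing other processes. Any dots added this way would be reported as recycling, however healthy the cells looked.

Unlike the voltage spike, the disturbance here has not been identified, so watch for it in cells where autophagy is impossible. Put the same marker into an atg1 knockout, and sample both strains, treated and untreated, every half hour up to two hours. Check that lysosomes are losing their acidity. Reproducible accumulation in normal cells then gives the shortest usable treatment, and the first response in the knockout gives the longest. Ninety minutes is a plausible candidate that still needs testing. Stay inside the window, even if that leaves the lysosomes only partly blocked.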